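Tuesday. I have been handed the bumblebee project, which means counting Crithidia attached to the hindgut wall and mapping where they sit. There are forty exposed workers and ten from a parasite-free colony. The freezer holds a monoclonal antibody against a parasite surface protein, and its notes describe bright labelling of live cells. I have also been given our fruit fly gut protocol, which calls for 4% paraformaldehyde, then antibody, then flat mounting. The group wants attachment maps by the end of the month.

Nothing here tells me that this antibody binds after fixation. The malaria antibody 32F71 labels unfixed parasites yet apparently misses paraformaldehyde-fixed ookinetes. Mine may be fine, but if it behaves that way, I will draw forty empty maps. My parasite-free bees would not alert me, as they should be dark anyway.

So I will first find a bee with plenty of swimming Crithidia in its faeces and divide its gut material. One part gets stained unfixed, one after the fly fixation, and one after air-drying and two minutes in ice-cold acetone. Parasite-free material gets all three treatments.

If paraformaldehyde preserves the signal, I will confirm that on infected gut wall and proceed. Otherwise, I will try fresh, opened hindguts without detergent and image them immediately. Acetone smears, if they work, will give numbers only. For exact positions, I can fall back on Giemsa-stained serial sections.

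I will also check each bee's faeces before dissection. Heavy shedding alongside an entirely blank gut should send me back to the stain.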